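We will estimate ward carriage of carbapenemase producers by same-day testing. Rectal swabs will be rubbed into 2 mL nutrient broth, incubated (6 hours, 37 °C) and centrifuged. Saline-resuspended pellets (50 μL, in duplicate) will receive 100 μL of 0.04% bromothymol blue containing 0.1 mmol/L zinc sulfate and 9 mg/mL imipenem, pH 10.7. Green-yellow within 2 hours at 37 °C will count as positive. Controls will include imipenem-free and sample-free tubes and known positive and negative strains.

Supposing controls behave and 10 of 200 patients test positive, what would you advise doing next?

Let's compare our positive control with a patient's pellet. The control is a pure producer with abundant enzyme. The swab may hold only a few producers, competing with other gut flora for six hours without selection. Colour tests need a heavy inoculum, so light carriers can easily stay negative while every control behaves.

Our starting pH widens that gap. Bromothymol blue stays blue until about pH 7.6, and roughly 30 mM imipenem adjusted to pH 10.7 itself absorbs much of the acid released. A strong control may cross that threshold when sparse producers or weak OXA-48-like enzymes cannot.

Could faecal acids or spontaneous imipenem breakdown give false positives? Our blanks make large effects unlikely, although they test each separately. We have no reason to expect any false positives to balance the missed carriers.

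So we have 5% test positivity, probably a substantial underestimate of carriage. Next we should culture the negatives as well as the ten positives, ideally all 200, using retained broth or fresh paired swabs on selective agar that also recovers OXA-48 producers. We would confirm isolates by carbapenemase testing or PCR and calculate prevalence from those results. Meanwhile, we take precautions for the ten, and clear nobody on a blue tube.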